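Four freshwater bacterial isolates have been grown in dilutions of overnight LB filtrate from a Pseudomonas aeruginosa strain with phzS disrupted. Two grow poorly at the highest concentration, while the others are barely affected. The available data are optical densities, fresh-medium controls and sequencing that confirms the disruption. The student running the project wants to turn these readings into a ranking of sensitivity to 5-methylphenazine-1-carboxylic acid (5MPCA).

The telling detail is that the 5MPCA dose has been inferred entirely from a genotype. At filtrate fraction f, we can write approximately:

Growth loss = S(f × C) + B(f).

Here C is the concentration of 5MPCA and its red derivatives, S is the target's response, and B covers nutrient depletion and other secretions. Disrupting phzS in Pseudomonas can leave C near zero, for unsettled reasons, so these readings may reflect only B. Laboratories have had differing outcomes, so measure your own material. Recovering S requires the following steps.

1. Make C large by changing hosts. In E. coli K-12, constitutively express phzA-G, phzM and phzS frameshifted at nucleotide 998 from a low- to medium-copy plasmid. Retain that mostly intact allele, since leaving it out is untested. Sequence the plasmid and retransform a fresh host.
2. Estimate B with matched empty-vector, phzA-G-only and intact-pathway strains. The last two also reveal effects of the precursor and pyocyanin.
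3. Keep C high by shaking overnight in LB at 30 °C under selection, provided the targets tolerate it. Equalize antibiotic carryover, which contributes to B.
4. Remove the cells with five minutes at 7,000 × g and a 0.22 µm filter.
5. Establish that 5MPCA is present. Combine an aliquot 1:1 with methanol and run positive-mode LC-MS, searching within 10 ppm of m/z 239.0815 for 5MPCA and 211.0866 for pyocyanin. Controls should lack 5MPCA. Redness alone is insufficient evidence.
6. Increase S by adding dithiothreitol to 5 mM just before use. Treat every control identically, and titrate it and test it alone on each new isolate.
7. Vary f twofold from undiluted, expecting to need about half strength or more. Aerate well, because S vanishes without oxygen.

Subtracting control growth loss at the same f estimates S. The resulting ranking describes sensitivity to the mixture of 5MPCA and its derivatives, called pyorubin.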